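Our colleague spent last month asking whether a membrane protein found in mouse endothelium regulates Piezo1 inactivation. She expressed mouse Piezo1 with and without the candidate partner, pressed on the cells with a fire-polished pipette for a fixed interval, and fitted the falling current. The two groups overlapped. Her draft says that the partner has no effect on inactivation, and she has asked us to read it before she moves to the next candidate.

Screening by indentation and following up only the hits is customary, but it can throw away real regulators. The pipette stays put while the force on the cell ebbs. Channels probably close because the stimulus is disappearing, which can conceal a large loss of inactivation. Extra recordings would retain that bias.

For now, her draft supports only "poke-evoked decay was not detectably changed."

She should test this negative by cell-attached pressure clamp and make that her first assay for later candidates. With a high-potassium bath and the patch at −60 mV, she should deliver 500 ms suction steps in 5 mmHg increments to about −80 mmHg, allowing recovery between them. She can then compare peak/end current, averaged across three near-saturating steps, with and without the partner.

She also needs availability: the −60 mmHg peak straight after a 500 ms, −20 mmHg prepulse, divided by the peak without one. Both measures must be unchanged to support her claim.

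The discrepancy is not consistent across laboratories, so she should run a known inactivation mutant through both assays.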